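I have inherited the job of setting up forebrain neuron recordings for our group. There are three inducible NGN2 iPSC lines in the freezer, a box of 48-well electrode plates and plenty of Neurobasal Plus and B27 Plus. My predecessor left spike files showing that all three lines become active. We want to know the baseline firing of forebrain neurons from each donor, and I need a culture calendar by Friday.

Those spike files tell me nothing about region. It would be easy to use the Plus stock from replating onward, but that would steer the young neurons posteriorly, even if I patterned them first. My priority is therefore to order standard Neurobasal and B27 without vitamin A for the first week.

I also need to establish forebrain identity before NGN2 comes on. I will allow six days for 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2, then wash and induce for two days with 2 µg/mL doxycycline.

The retinoid-free replating medium gets maturation additives, doxycycline, 10 µM Y-27632 and 500 nM RO4929097. Counting from replating, I will refresh 70% on day two. Day five brings an hour of 1 µg/mL mitomycin C, then fresh retinoid-free medium with 100 nM RO4929097. Plus starts on day seven.

Few lines have been tried this way, so I will keep spare wells with early, delayed and no Plus. At two weeks, I want mostly FOXG1-positive and TBR1-positive cells with little HOXA1. I will book recordings through week seven to catch bursting.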